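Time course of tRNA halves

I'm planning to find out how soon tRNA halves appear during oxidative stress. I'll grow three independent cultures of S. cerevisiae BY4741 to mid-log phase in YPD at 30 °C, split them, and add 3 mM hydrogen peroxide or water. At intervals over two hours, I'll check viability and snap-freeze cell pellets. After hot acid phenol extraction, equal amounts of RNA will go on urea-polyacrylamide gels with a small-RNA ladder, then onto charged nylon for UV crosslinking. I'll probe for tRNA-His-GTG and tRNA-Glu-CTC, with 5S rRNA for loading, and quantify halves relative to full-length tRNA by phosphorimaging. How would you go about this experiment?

Cleavage during handling is the main way this experiment could mislead, because a small amount of broken tRNA can rival the biological signal. Yeast holds the nuclease Rny1 in its vacuole, and freezing can damage that compartment. The enzyme has little opportunity to act while pellets remain frozen, however, and ordinary extraction takes them directly into detergent and acid phenol, which denature it. Hot acid phenol is also too mildly acidic to hydrolyse much RNA during a normal extraction. The water-treated cultures will show the background from centrifugation, freezing and extraction, along with any cleavage caused by increasing culture density.

Peroxide has effects beyond signalling stress. It can kill cells, whose RNA may then decay, but the viability measurements will show whether halves appear before substantial death. Discrete bands of roughly 35 to 40 nucleotides can also be distinguished from a degradation smear against the ladder. Cells and YPD will consume some peroxide, so exposure will decline over time. That is acceptable when the question is how soon halves appear after a single addition.

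The blot could underreport fragments, since UV crosslinking retains very short RNAs less effectively and can damage bases needed for pairing. Halves are generally long enough for this method on charged nylon. Modified bases and folding may make a probe bind halves and intact tRNA differently, but that bias should be similar across the time course. Because only a small share of the tRNA is likely to be cut, the full-length band is a reasonable denominator. Phosphorimaging accommodates the large difference in intensity, and 5S rRNA provides a separate loading reference.

These risks appear small or are already covered by the controls, so it is reasonable to go ahead as planned. Confidence is fairly high that the experiment will identify the earliest sampled time at which halves of these two tRNAs rise detectably above the matched control.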